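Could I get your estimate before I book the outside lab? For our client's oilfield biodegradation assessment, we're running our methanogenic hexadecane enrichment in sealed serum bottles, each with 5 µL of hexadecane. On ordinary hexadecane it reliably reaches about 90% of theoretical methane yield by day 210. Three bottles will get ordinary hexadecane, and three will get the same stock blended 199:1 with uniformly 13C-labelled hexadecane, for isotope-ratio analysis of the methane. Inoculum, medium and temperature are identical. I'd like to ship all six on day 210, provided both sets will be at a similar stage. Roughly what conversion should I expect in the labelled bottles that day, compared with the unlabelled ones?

The comparison turns on how much the blend really changes what the culture receives. At 199:1, each labelled bottle contains about 25 nL of labelled hexadecane, roughly 20 µg in just under 4 mg of substrate. The other 99.5% is the stock on which your day 210 figure rests. Overall 13C content rises from about 1.1% to 1.6%.

A kinetic isotope effect cannot produce a meaningful lag at that level. Carbon isotope effects are typically a few per cent at the affected step, and even complete refusal of the labelled molecules would cost only about half a percentage point of yield. Nor will the organisms build appreciably heavy enzymes or membranes from carbon so close to natural abundance.

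What accompanies the label is the more credible objection. A synthetic isotopic product can carry residual solvent, catalyst or by-products, and slow syntrophic cultures can be sensitive to inhibitors. But even a 2% impurity in that material would amount to about 0.4 µg per bottle, or tens of micrograms per litre at most in ordinary culture volumes. It would have to be exceptionally potent to matter, and nothing here suggests that it is.

The blend will also spread and dissolve like ordinary hexadecane, so access to the oil is unchanged. Error in dispensing 5 µL and variation in lag between bottles should both exceed any label effect, and neither favours one set. Finally, the label is ample for its purpose, since it should shift the methane by several hundred per mil.

Expect about 90% of theoretical methane yield in the labelled bottles on day 210, the same as in the unlabelled ones within normal bottle-to-bottle scatter. I am confident that the label will cause no material delay. Book the laboratory and ship all six together.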